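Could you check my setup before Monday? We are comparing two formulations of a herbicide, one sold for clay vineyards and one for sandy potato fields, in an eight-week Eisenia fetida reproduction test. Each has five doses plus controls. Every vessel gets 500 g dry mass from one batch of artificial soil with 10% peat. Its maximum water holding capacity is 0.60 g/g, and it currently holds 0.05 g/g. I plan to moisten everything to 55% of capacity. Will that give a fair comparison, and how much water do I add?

Worms respond to how tightly soil holds its water, and within one uniformly prepared soil, equal water content means equal suction. Percentages mislead when soils differ. A fine natural soil can be near −1,600 hPa at 60% of capacity, and natural soils may need 65–80% to match artificial soil at about −40 hPa (pF 1.6).

Your vessels all contain the same artificial soil, which the usual 40–60% suits. Go ahead at 55%.

The target is 0.55 × 0.60 = 0.33 g/g, so each vessel needs 500 × (0.33 − 0.05) = 140 g of water, counting the dosing solution. Mix each formulation in with a small part of that water, then add the remainder vessel by vessel, since stirring wet soil compacts it. Handle the controls identically.

Record the starting weights and replace evaporation weekly, keeping water content within 10% of the target value. At eight weeks, count the juveniles, confirm that the controls meet the validity criteria, and compare the two dose–response curves as you normally would.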